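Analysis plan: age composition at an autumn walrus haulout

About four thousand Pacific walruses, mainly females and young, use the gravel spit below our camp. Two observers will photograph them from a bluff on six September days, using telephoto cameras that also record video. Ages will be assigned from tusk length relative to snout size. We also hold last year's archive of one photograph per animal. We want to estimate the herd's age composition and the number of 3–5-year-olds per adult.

Our priority is comparing many frames per animal. A convincing still can conceal tilt, which multiplies tusk length by the cosine of its angle out of the image plane. At 25 degrees, a width ratio of 0.68 reads as 0.62, placing an adult among the 4–5-year-olds.

1. We will sample from the waterline to the inland edge, because dependent young gather near water.

2. We will select animals randomly from a reference frame, with 40 seconds of video on either side.

3. However good that frame looks, we will search the sequence and measure where the tusk is most nearly perpendicular to the sightline.

4. We will divide tusk length by snout width in frontal views or snout depth in side views, applying these lower limits for females. Calves and yearlings will be classified by body size.

| Age in years | Width ratio | Depth ratio |
|---|---|---|
| 2 | 0.10 | 0.09 |
| 3 | 0.27 | 0.36 |
| 4–5 | 0.45 | 0.66 |
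| 6–9 | 0.65 | 1.05 |
| 10–15 | 0.94 | 1.59 |
| Over 15 | 1.27 | 2.13 |

5. Unmeasurable animals will be assigned visually to 0–2, 3–5 or 6+ years where possible, since excluding them disproportionately loses the youngest.

6. We will score a subsample on both the first acceptable and the best frame. For each initial class, we will report the proportion reassigned and mean signed change with a bootstrap interval, then pool unstable classes.

7. Archive comparisons will use the three broad classes. We will state that archive ages probably skew young, inflating the number of 3–5-year-olds per adult, and will not interpret a peak at intermediate ages as strong recruitment.

Better frames may change roughly a third of fine assignments but few broad ones. That expectation rests on thin evidence, so step 6 checks it and we will apply no correction factor. Neighbouring age classes also overlap naturally, however good the view.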